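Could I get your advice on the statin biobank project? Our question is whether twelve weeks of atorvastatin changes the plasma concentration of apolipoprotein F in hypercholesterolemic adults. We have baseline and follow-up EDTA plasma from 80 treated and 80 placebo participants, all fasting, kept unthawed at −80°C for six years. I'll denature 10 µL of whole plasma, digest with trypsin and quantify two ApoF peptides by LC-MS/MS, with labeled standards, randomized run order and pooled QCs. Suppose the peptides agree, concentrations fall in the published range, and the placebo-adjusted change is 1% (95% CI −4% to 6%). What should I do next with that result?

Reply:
What you do next depends on whether anything could have flattened a real change. Labeled peptide standards correct for ionization and losses, but they take for granted that trypsin releases the native peptides equally from every sample. Atorvastatin removes a good deal of LDL from one arm, so the lipid surrounding ApoF differs with treatment. However, denaturation disrupts those particles before digestion, and a recovery artifact would have to cancel a true effect almost exactly, for both peptides. That is unlikely.

ApoF is also cleaved from a precursor and glycosylated, so a peptide need not represent the circulating protein as faithfully as it would for a simpler analyte. A badly placed peptide would usually show itself through disagreement with its partner or an implausible concentration, and you would have neither. Six years of storage concerns me little, since the tubes stayed frozen, peptide measurement does not require active protein, and placebo samples aged alongside treated ones.

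The most interesting possibility is redistribution. ApoF travels mainly with HDL, while the portion on LDL is associated with inhibition of cholesteryl ester transfer. Lowering LDL could shift it between particles without altering the total, and a whole plasma digest would miss that. But you asked about plasma concentration, and digesting whole plasma counts the protein wherever it sits. Fractionation would answer a different question, and this result gives you no particular reason to pursue it.

That leaves the width of the interval, which already reflects your assay noise and the variation between participants. It is narrow enough to be informative, arguing against a fall much beyond 4% or a rise much beyond 6%.

I would write it up as it stands, with no further experiments. Report that twelve weeks of atorvastatin produced no appreciable change in total plasma ApoF in hypercholesterolemic adults, giving the placebo-adjusted estimate, its interval and the dose used. I would be quite confident in that conclusion.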